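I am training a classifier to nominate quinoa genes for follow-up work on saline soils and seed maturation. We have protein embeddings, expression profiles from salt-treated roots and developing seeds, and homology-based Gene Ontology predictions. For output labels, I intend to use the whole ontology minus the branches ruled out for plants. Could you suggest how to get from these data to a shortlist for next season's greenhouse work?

Settle the labels first, because the model cannot nominate a gene for a function you removed. Some terms curated for plants descend from, or regulate, processes officially excluded from plants, so subtracting branches sacrifices legitimate targets.

1. Reserve some experimental annotations for testing. Seed the label set with the remaining experimental terms from every green plant, plus terms confined to that clade, and extend it to all ancestors.
2. Judge each taxon conflict by its underlying annotations. Real plant functions stay regardless of parentage. Drop likely automated calls carrying manual codes and refresh the ancestry.
3. Lift out-of-set homology predictions to their most specific accepted ancestors along all paths. Keep the originals, and regard the lifted labels as tentative.
4. Explain any experimental losses and animal survivors. Look among the exclusions for unannotated functions such as halotropism and seed dehydration, and add those you need.
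5. Train only on labels that have examples. For the others, choose candidates from your expression evidence.

An accuracy benefit remains undemonstrated, so score the reserved annotations before giving greenhouse space to the top-ranked genes.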